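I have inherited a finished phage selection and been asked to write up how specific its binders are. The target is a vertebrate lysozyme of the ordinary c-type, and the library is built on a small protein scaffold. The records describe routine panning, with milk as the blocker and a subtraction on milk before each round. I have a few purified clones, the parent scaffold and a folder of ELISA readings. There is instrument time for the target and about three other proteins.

What catches my eye is the pairing of lysozyme with milk. Milk contains α-lactalbumin, which has the same fold despite modest sequence identity. My first instinct was to leave milk proteins out because they had been subtracted, but nobody has measured whether that subtraction worked. A surviving clone could bind α-lactalbumin as tightly as lysozyme and still look perfectly clean against serum albumin.

I will begin by listing the proteins in every blocker used and checking for other relatives by structure as well as sequence. Then I will open the ELISA folder and compare target wells with milk-only wells, round by round. High background would make me more suspicious, since it may come from cross-reactive clones.

My first slot goes to purified bovine α-lactalbumin, and I must note whether it is calcium-depleted. The second goes to bovine serum albumin, an unrelated protein the phage encountered. The third goes to a charge match, which will be cytochrome c if this lysozyme is basic.

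The homologue needs the same full titration as the target. I will start with twofold steps from about 0.08 to 10 µM and go lower if the responses saturate. The unrelated proteins need only the top concentration. I will run the parent scaffold against everything to see whether binding was acquired.

For each clone I will report Kd(homologue)/Kd(target), keeping the orientation and fitting model identical. A value near one means it cannot tell them apart. Any Kd beyond my top concentration is approximate, and oligomers on a dense surface give only apparent affinities.

Homologue binding with everything else negative would point to a shared epitope, while binding to unrelated proteins would point to stickiness. The evidence is too thin to predict how many clones will fail. If selectivity is poor, I will propose a different blocker and counter-selection with purified α-lactalbumin, then measure again.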